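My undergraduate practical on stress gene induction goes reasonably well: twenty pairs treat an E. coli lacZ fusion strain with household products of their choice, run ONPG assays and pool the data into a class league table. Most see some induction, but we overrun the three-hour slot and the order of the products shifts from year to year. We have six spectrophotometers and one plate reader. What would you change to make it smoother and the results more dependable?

Move the ONPG assays onto the plate reader and standardize the doses. The shifting order probably reflects differences in concentration and toxicity, since a strong inducer can look inactive once it kills the cells, and each product may be tested by only one pair. Oxidants such as peroxide or bleach may also rank too low by inactivating beta-galactosidase, even when cells survive.

Have one culture ready at an OD600 of about 0.3 when students arrive. Offer six to eight pretested products, so that several pairs test each, plus one free choice for fun. When pretesting, expose a LacZ-containing lysate and a constitutive lacZ strain to each dose for 45 minutes, and dilute further if either loses activity relative to water. Each pair runs three tenfold dilutions of each product, an untreated control and a known inducer of your fusion. Include cell-free product blanks for color and cloudiness.

Allow 20 minutes for setup, 45 for induction, 25 for OD readings and lysis, and 30 for ONPG, leaving an hour for slippage and discussion. Use the spectrophotometers for cell density, and prealiquot a detergent lysis mix, because chloroform attacks polystyrene. Stop reactions with sodium carbonate at a fixed, pretested time, then read shared plates at 420 nm. Endpoint reads take about a minute, so there's little queue.

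Use a shared spreadsheet to calculate density-corrected fold induction over each pair's own control, flagging doses that cut growth by more than half. Plot every pair's result and group products as strong, weak or undetected, since close ranks will always shuffle. Keep some induced cells in reserve for anyone whose culture fails.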